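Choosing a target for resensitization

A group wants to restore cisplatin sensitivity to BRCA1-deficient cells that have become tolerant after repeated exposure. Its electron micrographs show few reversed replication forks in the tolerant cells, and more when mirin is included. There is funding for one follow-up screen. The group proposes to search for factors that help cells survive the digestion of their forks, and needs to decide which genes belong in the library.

The library depends on whether these forks are being digested at all. Repeated exposure can favor PRIMPOL repriming, leaving few reversed forks to attack. Mirin could raise the count in either case, because it also reduces detectable gaps and may shift forks toward reversal. That shift remains hypothetical, but a screen built on the rescue alone risks targeting the wrong process.

Two measurements should come first. Use DNA fibers to test for nascent-strand shortening under matching treatments, with previously unexposed deficient cells given one challenge as the positive control. Then count reversed forks without mirin in BRCA1-restored cells, comparing single and repeated exposure. Because their reversed forks are protected, a decline indicates that fewer form. Record internal daughter-arm gaps in every microscopy sample.

Mirin-sensitive shortening in the tolerant cells justifies the proposed screen. Intact tracts exclude only extensive degradation, but together with more gaps and less reversal in protected cells, they favor a library covering repriming and gap repair. Before committing to that library, check that depleting PRIMPOL brings degradation back.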